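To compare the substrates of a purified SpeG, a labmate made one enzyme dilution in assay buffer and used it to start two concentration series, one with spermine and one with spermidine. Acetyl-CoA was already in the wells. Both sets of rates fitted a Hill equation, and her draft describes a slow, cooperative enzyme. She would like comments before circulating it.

That description may reflect how the enzyme was handled. SpeG binds polyamine at an allosteric site between subunits, which may ready it for catalysis. Her shared dilution contained none. Starting that way can underestimate efficiency by around three orders of magnitude and produce spermine cooperativity that disappears with priming.

She needs a separate enzyme stock for each substrate, with that polyamine present at every stage. She should use 4 mM polyamine for storage and 0.4 mM in a 40× working stock, then dilute twentyfold into twice each intended concentration. After pre-incubating long enough that rates no longer change, she should start with an equal volume of 2 mM acetyl-CoA. Final concentrations must include the 10 µM carryover, and she may need less enzyme or time to hold consumption near 10%.

She can then compare fits with the Hill coefficient free and fixed at 1, remembering that spermidine may stay cooperative. How much priming alone contributes is unsettled, so she should include matched unprimed reactions and state the mixing order. Neither result establishes which state predominates in cells.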